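The purification tag on ACE2 can vanish while the protein sits in insect cell medium. ACE2 trims protein ends, so it probably removes the tag itself. Inhibitors added at harvest are too late, because the damage happens during culture.

I also read that doubly hydroxylated arginine seems to decay in quenched enzyme assays, leaving singly hydroxylated forms that pass for intermediates. No enzyme is needed there, but both samples end up recording what happened while they waited.

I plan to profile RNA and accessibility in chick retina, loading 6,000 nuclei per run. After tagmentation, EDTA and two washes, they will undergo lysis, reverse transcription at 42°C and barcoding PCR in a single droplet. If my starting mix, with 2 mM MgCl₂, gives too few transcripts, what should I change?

My waiting period is reverse transcription. Residual Tn5 could keep cutting as ACE2 seems to, and its fragments, along with adapter-primed products, would masquerade as accessible DNA. In mouse fibroblasts, 4 mM MgCl₂ improves RNA yield but reduces the fraction of reads in peaks, probably for those reasons. Retina may suffer likewise.

Protection has to be present from the start, so I will try 4 mM with 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked adapter-complementary oligonucleotide, final, added before encapsulation. I will compare this with plain 2 and 4 mM mixes at equal depth, and adopt it if the peak fraction approaches the former while RNA matches the latter.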